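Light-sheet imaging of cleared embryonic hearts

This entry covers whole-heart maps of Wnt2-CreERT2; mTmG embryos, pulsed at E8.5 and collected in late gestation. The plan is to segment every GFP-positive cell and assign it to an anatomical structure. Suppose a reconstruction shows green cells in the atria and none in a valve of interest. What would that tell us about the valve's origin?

1. Withhold exclusion until you have compared reporters. In this lineage, mTmG labels far fewer heart cells than R26R-EYFP, and imaging the whole organ cannot reveal unlabeled descendants.
2. Before breeding, inspect thick, marker-stained valve slices by confocal microscopy, because rare cells are easily overlooked.
3. If nothing appears, image EYFP and mTmG littermates alike, using two or three pulsed litters and an uninduced one. Valve label with just one reporter, without leak, means the other misses that fate.
4. Until then, enter the valve contribution as "not detected."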